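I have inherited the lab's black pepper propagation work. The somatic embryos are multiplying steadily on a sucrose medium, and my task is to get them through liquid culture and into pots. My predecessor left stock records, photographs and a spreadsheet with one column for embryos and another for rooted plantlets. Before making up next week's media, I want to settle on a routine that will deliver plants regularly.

I should convert the embryos on 3% glucose, leaving sucrose out of that stage entirely. Simply raising the existing sucrose to 3% is tempting, and the spreadsheet would look fine. However, the embryos would go on proliferating, their taproots would stay feeble, and something like half the plantlets would fail in pots. A spell on charcoal medium would not make up for it. With glucose, I can expect strong, branched roots and very few losses.

That means keeping two hormone-free Schenk and Hildebrandt media. One has 10 g/L sucrose for multiplication in darkness. The other is a full-strength liquid with 30 g/L glucose for conversion, shaken at 25°C with 16 hours of daily light. I will replace it halfway through the 30 days, then pot directly and keep the plants bagged for 15 days.

The spreadsheet also needs columns for root thickness, branching, glassiness and established plants per embryo. As the evidence is from one laboratory, I will fill those in for at least three flasks of each sugar before scaling up.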